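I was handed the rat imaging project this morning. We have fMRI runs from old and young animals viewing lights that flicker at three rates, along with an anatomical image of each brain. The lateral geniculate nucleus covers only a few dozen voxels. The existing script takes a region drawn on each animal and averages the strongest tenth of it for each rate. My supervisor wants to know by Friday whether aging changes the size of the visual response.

That script leaves me about three voxels per nucleus, so moving a border could replace all of them. I can't assume that both ages would be affected equally. In human tinnitus imaging, a collicular increase can fade on switching to a template and fixed voxels, apparently mostly through the outline. That evidence is slight and may not carry over to rats, so I'll check directly.

I need age-blind drawings and a rat atlas mask, with my primary analysis written down first. Within both, I'll pick the top 10% by each rate's t-statistic and by one F-test across rates against baseline. I'll also average each whole mask. Amplitude will be 100 × mean condition coefficient / mean baseline signal from the same voxels.

Keeping animals, model and selection rule constant, I'll swap only the outline and compare the age effects and their confidence intervals. Then I'll test whether drawn-minus-atlas values differ by age. Any disagreement sends me to mask volumes, alignment, temporal signal-to-noise and voxel locations. On Friday I'll claim an aging effect only if both outlines give a similar size and direction.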